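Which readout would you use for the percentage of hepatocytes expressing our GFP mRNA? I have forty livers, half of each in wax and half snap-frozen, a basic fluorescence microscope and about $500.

I'd use anti-GFP immunohistochemistry with DAB on the wax halves, assuming you want the percentage of cells making the protein. It avoids liver's strong green autofluorescence, shows hepatocytes clearly and needs only your microscope's transmitted light. Native GFP is unreliable for a percentage, because it leaks from unfixed frozen sections and dim cells get missed in wax. Very bright cells may still show in a dewaxed section, but this varies between labs, so check any such signal against an adjacent stained one.

Buy a small vial of paraffin-validated rabbit anti-GFP, an HRP polymer secondary and DAB. That should just fit $500 if sectioning is in house. Cut at 4 to 5 µm, retrieve in pH 6 citrate for 20 minutes, block with 3% hydrogen peroxide for 10 minutes and then serum, and incubate the primary overnight at 4°C. Titrate around the datasheet dilution on an expected positive and an untreated liver first. Keep DAB timing constant and counterstain lightly with haematoxylin. Two or three sections per slide saves reagent.

Photograph about ten systematically spaced 20x fields per liver, covering portal and central zones, since delivery is often zonal. Count at least 1,000 hepatocytes blinded in QuPath, which is free, setting the threshold on untreated liver. Exclude Kupffer and endothelial cells, and count binucleate hepatocytes once.

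Without brightfield, use the same primary with a red or far-red secondary and Sudan Black. Keep the frozen halves for qPCR or westerns, which give bulk levels only. RNAscope would localise the mRNA itself, but exceeds your budget.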